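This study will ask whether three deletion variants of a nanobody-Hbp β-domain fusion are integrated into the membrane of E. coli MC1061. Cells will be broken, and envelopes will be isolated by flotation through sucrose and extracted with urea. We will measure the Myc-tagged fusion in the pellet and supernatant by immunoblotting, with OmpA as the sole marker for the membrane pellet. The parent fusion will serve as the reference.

**Choice of control.** OmpA alone is an inadequate control when proteinase K digestion of whole cells is used to claim surface display. In MC1061 expressing nanobody-autotransporter fusions, it can persist while nearly half of soluble periplasmic SurA is degraded, so fusion loss in that assay must be judged against a periplasmic marker.

The present measurement uses isolated envelopes and no protease. The cells are opened deliberately, and no conclusion depends on the periplasm staying sealed. The control has only to show that an integral outer membrane protein is recovered in the pellet after extraction. OmpA does exactly that, so the standard design stands.

**Procedure and analysis.**

1. Prepare envelopes from three independent cultures per construct. Collect the floated membrane band, leaving dense aggregates behind, and wash out the sucrose.
2. Reserve an input sample. Divide the remainder between buffer alone and buffer containing 6 M urea, and incubate for one hour at 4 °C.
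3. Centrifuge at 100,000 × g for one hour. Keep both fractions and bring them to equivalent volumes.
4. Blot input, pellet and supernatant for Myc and OmpA within the linear range of detection.
5. Calculate the retained fraction of each protein as pellet ÷ (pellet + supernatant). Compare the sum with the input to check recovery.
6. Accept an extraction when OmpA remains almost entirely in the pellet. Repeat any preparation with poor OmpA recovery.
7. Report each variant's retained fraction, with its spread across cultures, beside that of the parent fusion.

**Interpretation.** A variant that stays with OmpA after urea treatment will be scored as urea-resistant, supporting membrane integration. One that pellets in buffer but is released by urea will be scored as peripherally associated. These scores concern membrane association and make no claim about which way the nanobody faces. The analysis will proceed with OmpA as its only pellet marker.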